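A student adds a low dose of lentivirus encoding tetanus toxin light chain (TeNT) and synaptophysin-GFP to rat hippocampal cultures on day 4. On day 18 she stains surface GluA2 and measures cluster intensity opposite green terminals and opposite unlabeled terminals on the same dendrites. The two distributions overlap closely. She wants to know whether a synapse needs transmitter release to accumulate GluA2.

A quick conclusion that release is irrelevant would wrongly count every unlabeled terminal as active.

**1. Why might her unlabeled terminals be silent?**

TeNT is an enzyme, so expression too weak to give visible GFP can still destroy VAMP2. A stricter cutoff cannot exclude terminals that have no signal. If a fraction f of controls is fully silenced, she sees roughly (1 − f) times the true difference, however many synapses she measures.

**2. What should she compare instead?**

She should infect sister cultures on the same day with either the TeNT virus or a matched synaptophysin-GFP-only virus, at similarly sparse levels. In both, she measures only synapses clearly contacted by a green terminal, on cells without somatic or dendritic GFP. Her controls then contain no toxin and share any viral preference for neuron type. Coverslip is the treated unit, and culture preparation is a block.

She should also compare overall activity, because separate cultures can differ. This design alone cannot prove that an effect is synapse-specific.

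**3. How can she check both groups and judge her first result?**

She should confirm the block by depolarization-evoked FM dye loading, including before synaptogenesis for a developmental claim. On parallel coverslips, she stains for bassoon and uncleaved VAMP2 and selects terminals with the VAMP2 channel hidden. She scores the VAMP2-negative fraction among unlabeled terminals in TeNT cultures (q), green terminals in those cultures (s), and terminals in toxin-free cultures (b). Then f ≈ (q − b)/(s − b).

Evidence for hidden silencing is qualitative and comes from one culture system, so her own estimate matters. Her null may be real, but it remains inconclusive until she has measured f or used reporter-only controls.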